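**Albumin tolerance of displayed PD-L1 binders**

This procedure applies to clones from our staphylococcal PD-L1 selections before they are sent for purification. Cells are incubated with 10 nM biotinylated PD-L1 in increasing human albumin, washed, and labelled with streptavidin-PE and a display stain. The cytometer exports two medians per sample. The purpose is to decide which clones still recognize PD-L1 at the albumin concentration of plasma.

PE fluorescence comes from captured PD-L1 plus background. Plasma-like albumin may enhance the first component while leaving the second alone, so an uninhibited clone can trend upward. The cause is unknown and observations are few, so measure the trend in each run.

1. Prepare 0, 10, 100, 200, 400 and 600 µM albumin, because enhancement is expected mainly at the upper end.

2. **Test an unrelated PD-L1 binder lacking albumin affinity at all six concentrations.** Only this reference shows the curve expected without competition.

3. Include the parental scaffold and an irrelevant binder to detect nonspecific staining. Subtracting them cannot remove the enhancement.

4. Use a display tag that does not bind albumin, since one that does could distort normalization.

5. Compute S = (PE − background)/display to allow for expression, R = S/S(zero albumin) to set a common scale, and Q = R(clone)/R(reference) to cancel shared enhancement.

6. Match occupancy where possible and repeat with another reference, because this cancellation is unvalidated.

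7. Record Q near one as retained binding, and falling Q as possible competition. Brighter staining alone does not establish higher affinity.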